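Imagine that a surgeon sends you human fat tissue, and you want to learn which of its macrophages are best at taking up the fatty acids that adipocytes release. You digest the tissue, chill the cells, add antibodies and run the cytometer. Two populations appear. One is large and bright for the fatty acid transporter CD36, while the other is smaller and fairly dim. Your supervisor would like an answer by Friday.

Most of you would pick the bright cells. In the naive mouse peritoneum, that bet loses. Small MHCII+CD206+ macrophages stain more weakly than the big residents, yet take up more fatty acid. Why? Your antibody sees only the outside of a chilled cell, and MHCII-high cells raise their surface CD36 within twenty minutes at body temperature. An internal reserve is plausible, though unproven.

What does point the right way in those mice? CPT1A inside the cell, mitochondrial potential, and Cd36 and Pparg transcripts all do. So examine those, and when they agree against your surface stain, doubt the stain.

Human fat needs its own test. Give the cells 5 µM BODIPY C16 in RPMI with 0.5 mM BSA for twenty minutes at 37 °C, adding 5 nM TMRM for potential and 20 nM MitoTracker Deep Red for mass. Wash twice in cold BSA buffer, stain for viability and identity, and read immediately. Rank BODIPY signals within each donor.

Finally, stain CD36 on warmed and chilled aliquots. Subtract background and divide warm by cold for each population. Above one, your original stain probably undercounted.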